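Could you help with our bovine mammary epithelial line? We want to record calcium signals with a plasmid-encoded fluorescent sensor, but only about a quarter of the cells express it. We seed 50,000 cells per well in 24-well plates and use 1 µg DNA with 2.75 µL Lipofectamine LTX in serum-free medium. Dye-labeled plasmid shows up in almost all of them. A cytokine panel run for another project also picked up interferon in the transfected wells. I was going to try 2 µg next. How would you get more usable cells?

I would go down in DNA, by tenfold or more. Your cells take up plasmid well and make interferon afterward, which suggests that their reaction to DNA is limiting expression. Doubling the dose could make that worse. Here is my plan.

First, transfect three wells each with 1, 0.5, 0.25, 0.1 and 0.05 µg of the sensor plasmid. Keep LTX at 2.75 µL throughout, however lopsided the ratio seems. This is the change most likely to matter.

Second, let total DNA fall with the dose. Empty vector would give the cells more foreign DNA to detect, so I would exclude it, though its effect here is untested.

Third, at both 24 and 48 hours, count viable cells and measure the percentage expressing and their brightness. These need not favor the same condition. Take the lowest dose on the plateau that gives a recordable signal. If you decide to sort, compare conditions by viable count multiplied by positive fraction.

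Fourth, follow interferon across the doses, alongside wells given only lipid. Use RT-qPCR or ELISA validated for cattle, covering interferon lambda and whichever interferon your panel detected. Don't rely on downstream antiviral genes, because many remain switched on even with little plasmid.

Fifth, repeat your best condition with serum present during transfection, expecting a modest improvement at most. If you are still short of cells, try electroporation, which can give higher efficiency with a weaker immune response.

I can't promise the size of the gain. In a responsive human line such as PC-3, lowering DNA can move expression from under half of the cells to well over half, but the evidence is narrow and may not transfer to cattle or your construct. Success also wouldn't prove the immune explanation, because more lipid per microgram may simply make better complexes. The dose series will tell you what to use in either case.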